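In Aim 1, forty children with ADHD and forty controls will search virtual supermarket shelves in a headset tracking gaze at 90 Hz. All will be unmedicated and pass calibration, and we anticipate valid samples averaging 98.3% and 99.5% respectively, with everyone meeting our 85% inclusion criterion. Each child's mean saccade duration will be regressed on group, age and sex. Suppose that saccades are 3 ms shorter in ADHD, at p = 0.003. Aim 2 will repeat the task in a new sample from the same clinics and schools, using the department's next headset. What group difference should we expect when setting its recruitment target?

At 90 Hz, samples are about 11 ms apart, so a typical saccade spans only four or five. Averaging many saccades can still resolve 3 ms, so coarse sampling alone does not trouble me. Medication is excluded, and age and sex are modelled. Selecting a significant result tends to inflate it, but that would only suggest a modest discount.

The validity figures look nearly identical until I turn them around. The ADHD group loses 1.7% of samples and controls lose 0.5%, more than a threefold difference. Could that matter at this scale? If losses are scattered, an extra 1.2% per sample means roughly five or six percent more saccades contain a gap. A detector that ends or splits events at gaps would turn those into short fragments. On a mean near 50 ms, that could remove around 1 to 3 ms, which is the right direction and much of the observed effect.

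If the losses are mostly long blinks that are cleanly excluded, the bias would be far smaller, but I have not been told that. Passing calibration and the 85% criterion does not equalize loss, and the small p value cannot distinguish a consistent artefact from biology. Children from the same clinics and schools may behave similarly, but a new headset will have its own dropout and filtering, so an artefactual difference could shrink or disappear.

I would not set recruitment on 3 ms. I think there is a serious chance that the transferable difference is near zero, although I cannot establish that from these summaries. Before fixing the target, I would impose the ADHD children's gap patterns on control recordings until loss is matched, then rerun the same detector and regression. Aim 2 should be powered on the cautious end of whatever difference survives, and if little does, Aim 1 supplies no duration effect to recruit for.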